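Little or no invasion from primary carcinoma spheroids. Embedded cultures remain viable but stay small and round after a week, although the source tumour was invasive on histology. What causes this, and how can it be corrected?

The likeliest cause is the matrix, particularly if it is pure Matrigel or similar, in which even invasive carcinomas often stay round in ordinary medium. In order of likelihood:

1. The matrix lacks fibrillar collagen. Re-embed in about 2 mg/mL acid-extracted rat tail collagen I, neutralised to pH 7.2 to 7.4, alone or with 20% Matrigel.

2. Stromal help is missing. Many carcinomas follow fibroblasts, which are often lost during culture. Add CAFs at one per two tumour cells, or try 50% CAF-conditioned medium. CAFs can contract and destroy collagen-containing gels within a week, so watch for retraction.

3. The medium restrains invasion or supports little growth. After establishment, withdraw A83-01 and Y-27632 if present, and test EGF or HGF at 20 to 50 ng/mL. Head and neck cultures that retain CAFs can invade 4 mg/mL Matrigel without collagen when densely spotted and fed CAF-conditioned medium mixed 1:1 with complete Endothelial Cell Growth Medium 2. Pilot this if collagen contracts, though it may not transfer to other carcinomas. Small size also suggests quiescence, so check EdU or Ki-67.

4. Culture has selected non-invasive or normal epithelium. Return to the earliest passage and confirm a known tumour mutation or marker.

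The quickest test is one plate comparing the current matrix with collagen, each with and without CAFs, using spheroids around 200 µm across. Include an invasive line such as HT-1080. If that also fails in collagen, suspect the gel preparation. Image daily, since protrusions usually appear within three days.

If only the control invades, extend to two weeks or embed fresh tumour fragments, ideally from the invasive edge, which retain their own stroma.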